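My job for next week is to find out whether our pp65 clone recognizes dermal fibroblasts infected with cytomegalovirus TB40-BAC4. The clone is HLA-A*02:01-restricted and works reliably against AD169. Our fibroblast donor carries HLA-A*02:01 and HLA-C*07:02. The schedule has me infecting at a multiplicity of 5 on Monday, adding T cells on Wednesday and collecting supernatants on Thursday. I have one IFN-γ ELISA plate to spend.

What stands out is the Monday-to-Wednesday gap, with a US11-sensitive allotype and a virus that lacks AD169's oversized pp65 supply. That supply probably explains our reliable results. TB40-BAC4 has no US2, US3 or US6, yet Thursday's reading could sit at baseline even with IFN-γ-pretreated targets.

I will therefore load its supernatants undiluted and save the dilution wells for positive controls, including peptide-loaded and AD169-infected cells. Our donor also lets me use an HLA-C*07:02-restricted IE-1 clone, which should largely escape US11's effect. To strengthen that control, I will start 300 U/mL IFN-γ on Friday, 72 hours before infection, and wash before co-culture.

My readout will be (infected − uninfected) / (peptide-loaded − uninfected). If pp65 scores about zero while peptide and IE-1 controls work, I will report poor presentation. Blaming US11 would take a matched virus lacking it.

Reports elsewhere conflict, and clinical-like strains can stimulate engineered T cells cultured with them from the start. I will reserve aliquots of this stock to check addition time, multiplicity and effector type in turn.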